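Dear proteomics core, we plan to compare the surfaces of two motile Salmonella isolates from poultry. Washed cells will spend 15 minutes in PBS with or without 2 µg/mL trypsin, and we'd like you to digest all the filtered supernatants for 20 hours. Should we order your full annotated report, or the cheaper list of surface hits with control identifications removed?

The short list is valid only if background is independent of treatment. Exposing live cells to an enzyme can change what is released or recovered, leaving background that the control never shows.

In your samples, soluble exported proteins such as FlgM may appear only after shaving, for reasons still unknown. How consistently they appear can vary by strain, so you could report a surface difference between isolates that concerns a secreted protein.

Please order the full report. Trypsin-only detection doesn't establish surface location, even with our overnight digest of the controls. We'll classify hits as surface-anchored, secreted or cytoplasmic first, and assess lysis for each isolate and treatment from ribosomal proteins and elongation factor Tu. Compare surfaces using the anchored group, and report trypsin-only secreted proteins as showing protease-dependent recovery.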